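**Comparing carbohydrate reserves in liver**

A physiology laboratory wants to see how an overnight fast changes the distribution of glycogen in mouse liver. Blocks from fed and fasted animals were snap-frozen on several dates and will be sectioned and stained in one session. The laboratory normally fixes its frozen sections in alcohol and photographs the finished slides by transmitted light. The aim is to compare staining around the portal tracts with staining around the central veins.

The choice of fixative depends on the polysaccharide. Alcohol is a concern when amylopectin in Toxoplasma cysts is measured by periodic acid–Schiff fluorescence. Those granules do not dissolve in water, and fixation and storage in cold methanol weaken their signal. Such cysts are better given 30 minutes in 4% paraformaldehyde and held in phosphate-buffered saline at 4 °C.

Here the target is liver glycogen, which can leach into aqueous solutions. Alcohol helps retain it, so the laboratory should follow its customary procedure.

1. Cut all blocks at the same thickness, about 10 micrometers, and prepare two additional adjacent sections as controls.
2. Fix the sections in cold absolute ethanol for about 10 minutes, without a preliminary water rinse.
3. Rehydrate briefly. Digest one control with diastase according to the supplier's directions, and incubate the other in buffer alone.
4. Oxidize all sections in 0.5% periodic acid for 5 minutes, then rinse in distilled water.
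5. Apply Schiff reagent for about 15 minutes, using the same time for every slide.
6. Wash in running tap water for 5 to 10 minutes to develop the magenta color.
7. Counterstain lightly with hematoxylin if landmarks are needed, then dehydrate, clear and mount.
8. Photograph portal and central regions under constant illumination. Score several fields per animal without knowing its group, and compare the groups using one summary per region for each animal.

Color that disappears with diastase but persists in the buffer control represents glycogen. Resistant color comes from other material, such as basement membranes. Provided that the controls behave and all sections receive equal handling, paler hepatocytes in fasted animals can be read in the ordinary way, as having smaller glycogen reserves.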